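Why can using every trial give a worse estimate of how people correct their movements? Early in a session, they are still learning the task, and their large errors pull the fitted rate below that of the later, steady trials. Whenever unlike portions are analysed as one, the portion of interest can be obscured.

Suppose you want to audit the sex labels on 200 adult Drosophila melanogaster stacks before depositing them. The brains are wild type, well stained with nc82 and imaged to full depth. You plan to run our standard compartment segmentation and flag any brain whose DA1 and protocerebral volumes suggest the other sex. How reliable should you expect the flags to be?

Our segmentation also treats unlike portions as one, though in space instead of time. A compartment is the whole session, and the male-enlarged tissue within it is the stretch of trials you need. Its surroundings weaken the contrast, leaving DA1 to do most of the work. Accuracy could be around 85%, which would cast doubt on some thirty labels even if all were correct.

You need no fitting procedure to isolate the useful tissue. Its position is known, it shows in unregistered stacks, and informed observers achieve essentially 100%. Study matching slices from verified males and females, and pass a blind test on others. Then hide the labels and look first for the male's thicker arch above the central complex, expanded ring around the mushroom body peduncle, and larger lateral junction and pars intercerebralis. Treat DA1 as supporting evidence.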